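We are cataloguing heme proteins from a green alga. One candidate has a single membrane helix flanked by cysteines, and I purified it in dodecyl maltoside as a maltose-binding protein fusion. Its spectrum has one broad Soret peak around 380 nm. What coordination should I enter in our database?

Entering "one thiolate" now could miss a second cysteine, because detergent can detach a ligand while leaving heme on the protein. Extract more membranes with fresh 1% Triton X-100, continue at 0.1%, and run your maltoside purification in parallel. Measure each against its matching buffer. Bands near 370 and 450 nm in either sample suggest two thiolates, while your lone peak could also be free hemin. The effect is sparsely documented and Triton may not suit every protein, so record both spectra and keep the entry provisional until electron paramagnetic resonance supports it.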